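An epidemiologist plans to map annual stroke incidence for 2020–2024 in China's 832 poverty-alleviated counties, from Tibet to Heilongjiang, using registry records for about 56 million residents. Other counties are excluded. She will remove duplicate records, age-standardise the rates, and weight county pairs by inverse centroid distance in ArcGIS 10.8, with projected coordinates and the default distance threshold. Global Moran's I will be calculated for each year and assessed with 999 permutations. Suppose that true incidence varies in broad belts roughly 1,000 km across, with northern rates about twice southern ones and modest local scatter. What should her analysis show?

The detail to check is the default distance threshold. ArcGIS chooses the shortest distance that gives every county at least one neighbour, so the most isolated centroid sets the radius for the whole map. With huge Tibetan counties and gaps left by excluded areas, that radius will probably be a few hundred kilometres. Small, closely packed counties will have dozens of neighbours or more, while remote ones may have only one.

This could hide clustering if the radius were as large as the pattern itself, so that high-rate and low-rate counties were routinely paired. Here the belts are roughly 1,000 km across, and inverse distance weighting favours the closest pairs. Most of the weight therefore links counties in the same belt, whose rates lie on the same side of the overall mean. A different reasonable threshold would alter the value of I, but leave its sign and the conclusion intact.

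The counts are also ample. An average county contributes about 67,000 residents, giving roughly 150 to 300 strokes a year at plausible rates. That means sampling error of roughly 6 to 8%, and more in the smallest counties, against a twofold regional difference.

Her maps should show broad bands of higher incidence in the north and lower incidence in the south, and Global Moran's I should be clearly positive in all five years, far above its null expectation of −1/831, or about −0.0012. The observed value should exceed all 999 shuffled values, giving the smallest available one-sided pseudo p-value, 0.001. She can conclude that age-standardised stroke incidence is strongly spatially clustered among these 832 counties.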